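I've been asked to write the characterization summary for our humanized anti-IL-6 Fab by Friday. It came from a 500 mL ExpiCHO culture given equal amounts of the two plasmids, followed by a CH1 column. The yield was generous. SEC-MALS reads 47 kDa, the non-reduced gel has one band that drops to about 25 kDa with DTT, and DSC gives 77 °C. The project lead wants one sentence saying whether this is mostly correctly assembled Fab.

A quick yes would treat four agreeing assays as proof of pairing, and might badly overstate our active concentration. A disulfide-linked dimer of Fd, the VH-CH1 chain, would give the same capture, size, bands and melting point. I can't count on BiP to have held it back, because some humanized heavy chains are secreted that way even during co-transfection.

What I need before Friday is a non-reduced intact LC-MS run. I'll prepare expected values for Fd–Fd, Fd–light and light–light, including modifications and minus 2 Da per disulfide. Merely detecting light chain in a reduced sample would leave the question open.

If the sample contains just the first two species, I'll get a calibrated molar Fd:light ratio, R, from resolved chains and report (R−1)/(R+1) as homodimer. Fab is the majority only when R is below 3. Any dimer would prompt a new transfection with more light-chain DNA, followed by fresh mass and binding checks.

For now, my sentence reads: "The material is consistent with Fab, Fd homodimer or a mixture, and chain pairing remains to be measured."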